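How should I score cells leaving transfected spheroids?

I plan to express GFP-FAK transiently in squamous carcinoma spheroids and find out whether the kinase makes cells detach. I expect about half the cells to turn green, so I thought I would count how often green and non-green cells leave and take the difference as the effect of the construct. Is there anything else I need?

Your non-green cells share a spheroid with the expressing ones. In SCC38 and SCC42B spheroids, transient GFP-FAK promotes shedding, yet most departing cells are GFP-negative, so your comparison would make it look protective. In other lines, check before treating negative cells as unaffected.

Grow separate GFP-only spheroids matched for size and transfection efficiency. Divide detached cells by cells counted for the whole population, the positives and the negatives. Within each independent transfection, subtract each control fraction from its test counterpart. Report the overall difference first, then which cells carry it.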